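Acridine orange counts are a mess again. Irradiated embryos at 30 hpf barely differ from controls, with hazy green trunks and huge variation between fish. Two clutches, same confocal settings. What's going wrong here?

Hazy trunks most likely mean uneven staining and washout, with background hiding the dying cells.

1. Standardise the stain. Dechorionate, use fresh dye at 2 to 5 µg/ml for 30 minutes in the dark, then wash three times for 10 minutes in plenty of E3.
2. Match the delay before imaging, because signal fades. Stain staggered batches, alternate groups and image within an hour, counting puncta over the same spinal cord somites.
3. Check the irradiation response. Include a positive control given about 15 Gy at 24 hpf and stained six hours later.

Crisp puncta in that control alone point to your experimental dose or timing, while haze throughout points to staining. If it stays messy, switch to cleaved caspase 3 staining or TUNEL, which let you fix everything at once.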